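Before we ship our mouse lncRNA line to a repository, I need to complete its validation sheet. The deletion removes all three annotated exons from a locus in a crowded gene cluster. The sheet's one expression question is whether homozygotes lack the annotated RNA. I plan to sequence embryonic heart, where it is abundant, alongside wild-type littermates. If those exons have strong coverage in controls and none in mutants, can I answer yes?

You can. The time to worry about a deletion in a crowded cluster is when a neighbor's expression is being used to infer the locus's normal function. Deletions can create extended transcripts that reach adjacent genes, as happens with a Hotair allele in mouse embryos. Your sheet asks only whether the annotated RNA is absent. Zero signal over its exons establishes that, whatever transcription does on either side.

Genotype the embryos, collect hearts at the same stage, and process both groups together. Sequence them to similar depth and align to the ordinary reference genome. Count uniquely mapped reads over each of the three exons, using the lncRNA's strand if the libraries are stranded. Confirm that wild-type samples show the expected signal and that housekeeping genes are well covered in the mutants, so that a failed library cannot pass for a knockout.

If the exons are covered in controls and empty in homozygotes, attach the counts and deletion coordinates, answer yes, and ship the line.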